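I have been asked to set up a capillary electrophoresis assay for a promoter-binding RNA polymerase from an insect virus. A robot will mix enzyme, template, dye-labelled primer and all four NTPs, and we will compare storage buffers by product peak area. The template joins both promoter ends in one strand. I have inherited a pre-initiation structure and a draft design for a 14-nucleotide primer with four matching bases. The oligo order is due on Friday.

Four matches look reassuring on paper, but can the primer reach all four bases? If the protein clamps the template end, pairing past the base in the incoming nucleotide site (+1) could leave the primer poorly seated. The NTP matching that base might then outcompete it. Our robot always supplies that NTP, so every buffer could look useless. Reading peaks instead of bands changes none of this.

First, I will open the structure, count from the template's 3′ end to the base at +1, and see whether the next base is tucked away. My primer will end opposite the +1 base. This is the main decision, and I cannot borrow the number, since tilapia lake virus polymerase puts base 2 there and influenza polymerase seats its template one position further in. If the density is ambiguous, I will order two-match and three-match versions with the same remainder.

Second, each candidate gets three reactions. One lacks the NTP matching +1, assuming the template permits some extension without it. The next restores it, and the last contains all four. A peak in the first alone validates nothing. If it vanishes instead of shifting to a greater length, I will cut the overlap.

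Third, I need a no-primer reaction and one primed by a dinucleotide complementary to the first two template bases. Both need a labelled NTP to be visible. Active enzyme may make no unprimed RNA, so the dinucleotide is my activity check.

Fourth, I will stall synthesis by leaving out a nucleotide. The expected size is primer length plus last position copied minus overlap. Two matches and a stop after position 7 would give 14 + 7 − 2 = 19, checked against RNA standards carrying the same dye. A peak near 21 could be misincorporation. In the full mix, two long products about ten nucleotides apart might reflect stopping at or reading through the bound 5′ hook.

The competition idea is inferred from qualitative work on one enzyme, and ours may let its template slide. I will run the draft primer alongside to find out.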